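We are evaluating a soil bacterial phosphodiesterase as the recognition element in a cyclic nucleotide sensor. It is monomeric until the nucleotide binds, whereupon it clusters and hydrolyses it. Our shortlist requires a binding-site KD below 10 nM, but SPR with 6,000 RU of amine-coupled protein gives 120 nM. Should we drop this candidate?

Your enzyme becomes active by clustering, and 6,000 RU puts partners within reach. Escaping hydrolysis products would register as dissociation, potentially weakening apparent affinity tens of fold, enough to reverse your decision.

Keep halving the protein loading until the nucleotide's KD stops falling, and judge the candidate on that plateau. On the same surfaces, run a non-hydrolysable analogue whose stability you have confirmed by HPLC. It should match the plateau regardless of loading. If it also drifts, investigate mass transport or avidity. The precedent is a single nuclease, so measure before assuming any improvement.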